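Dear student,

A nature video is meant to give volunteers an uneventful few minutes while others undergo a procedure that makes them feel detached. But watching it alone in dim light also produces detachment, possibly through passive immersion. The gap between groups narrows, and the procedure gets too little credit.

In nematode feeding experiments, L-glucose is meant to mimic the osmotic load of ordinary glucose without being metabolised. For some readouts it mimics the sugar's other effects too, possibly through shared chemical reactivity, and a real response gets dismissed as osmotic. The mechanisms differ, but in both cases the control is an unintended dose of the effect under study.

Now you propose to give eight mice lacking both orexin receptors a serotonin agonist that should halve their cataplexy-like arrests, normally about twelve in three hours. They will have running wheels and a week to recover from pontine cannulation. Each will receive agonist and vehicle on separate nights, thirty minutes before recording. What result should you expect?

Your vehicle night corresponds to the video and the L-glucose. It includes an implant, handling and fluid entering the brainstem, any of which might do the agonist's job first. I expect no clear difference, even if the drug works.

The size of the problem is something no analogy could tell you. Pontine cannulation with vehicle nearly abolishes these arrests, probably through stress, whereas intraperitoneal saline leaves them intact. The evidence is limited, but plan on 0.6 per session, with half or more of vehicle sessions empty, wheels notwithstanding. Eight mice might reveal a severalfold increase, while a halving needs about 82.

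Please record a pilot before surgery, after recovery without infusion, and after vehicle, which should show where the loss arises. Try habituation or longer recovery, both untested, and postpone the agonist until the vehicle rate can support your numbers.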